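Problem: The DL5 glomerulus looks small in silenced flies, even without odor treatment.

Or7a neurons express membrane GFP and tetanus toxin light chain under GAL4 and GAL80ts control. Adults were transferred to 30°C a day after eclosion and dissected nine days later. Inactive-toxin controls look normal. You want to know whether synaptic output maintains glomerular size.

Suspect axon injury from the toxin, which is likelier with early, hot, prolonged induction. Normal controls do not exclude it, because only active toxin does harm.

To reduce it, age a fresh batch for about eight days at 17°C, and limit induction to roughly four days at 27.5°C. This schedule is only a starting point, so examine axons blind for beading and loss. If damage persists, go older, cooler or shorter, while checking that transmission to projection neurons stays blocked. Only then compare raw volumes with identically treated controls.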